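Below its threshold, a responsive system looks the same as an inert one. In Chlamydia, withdrawing tryptophan switches on starvation genes, yet can leave the downstream end of a particular transcript undiminished. Harsher starvation depletes that end, probably because this effect requires a more severe shortage.

In bacterial genome editing, a guide may produce no deletions at an induction level gentle enough for continuous growth, probably because Cas9 is scarce. A short, strong induction rescues some such guides. Both negatives depend on how hard we pushed.

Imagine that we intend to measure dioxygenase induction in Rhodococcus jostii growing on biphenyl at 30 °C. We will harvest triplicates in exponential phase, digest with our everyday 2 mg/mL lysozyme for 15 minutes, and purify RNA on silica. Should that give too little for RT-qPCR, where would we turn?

An everyday dose is tuned to cooperative species, and may never reach the threshold of a stubborn one. Our digestion resembles the gentle starvation or induction, and Rhodococcus the guide about to be wrongly discarded. We would blame its mycolic acids and give up on enzymes.

Turn instead to more lysozyme, which opens these cells reliably. Unlike the edited bacteria, they needn't survive, and here the exposure gets longer too. Give 10 mg of cells 100 µL at 40 mg/mL for one hour at 37 °C, with no detergent. Then use the silica kit, because neither substituting TRIzol nor beating with steel beads dependably gives intact RNA.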